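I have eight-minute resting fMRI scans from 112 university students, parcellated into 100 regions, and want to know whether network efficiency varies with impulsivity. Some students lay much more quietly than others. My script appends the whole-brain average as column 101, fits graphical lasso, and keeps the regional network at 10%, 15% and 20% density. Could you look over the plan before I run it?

Regress the whole-brain average out before fitting. For each region, fit x = a + b·g + e, where g is that average, and give graphical lasso only the 100 residual series.

Column 101 looks equivalent because partial correlations condition on every other series. Under the lasso penalty, however, expect it to leave motion dependence essentially unchanged, whereas prior regression reduces it. Your densities all fall within the vulnerable range of about 5–25%, and motion effects fade only in denser graphs.

Keep removing drift, white matter, cerebrospinal fluid and 24 motion terms beforehand. Build networks with and without global regression, since it can distort differences between people, and tune each student's penalty to matched densities spanning 2–50%. At each density, correlate efficiency with mean framewise displacement and compare versions using a paired bootstrap over students. The evidence for this advice is limited, so that check matters.

Finally, fit efficiency ~ impulsivity + mean displacement + mean connectivity, the last being each student's average pairwise correlation. If impulsive students move more, adjustment may also remove real effects.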